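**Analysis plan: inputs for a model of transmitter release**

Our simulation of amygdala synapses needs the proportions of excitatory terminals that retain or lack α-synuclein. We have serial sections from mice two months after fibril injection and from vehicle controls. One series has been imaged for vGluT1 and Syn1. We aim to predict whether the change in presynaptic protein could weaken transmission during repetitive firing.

The inputs will be verified with a second antibody before any simulation is run. Aggregation may conceal the Syn1 site, residues 91–99, and the fall in positive terminals can look several times larger than it does with a distant epitope. We could end up modeling mostly empty synapses when most are merely dimmer.

1. We will label an adjacent series from each mouse with vGluT1 and the C-terminal antibody Syn9027. A third series will receive pSer129, which could otherwise compete with it.
2. Terminals will be outlined and counted on vGluT1 alone, and background-subtracted intensity will be averaged per mouse.
3. Each antibody will have one cutoff, taken from its own negative control. Positive fractions should match in vehicle mice.
4. The main input will be intensity loss, 100 × (1 − seeded mean / vehicle mean), with both estimates carried forward.

Loss seen only with Syn1 will not enter the model as empty terminals. Masking remains unproven, and truncation can remove the C-terminus, so we will rerun the model across antibodies and cutoffs and trust only predictions that hold throughout.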